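A drug-resistant topoisomerase, an enzyme that cuts and rejoins DNA, can reach half-maximal DNA breakage at a perfectly ordinary drug dose. It looks sensitive only because "half-maximal" refers to its own maximum, which has collapsed. Very little DNA is actually broken.

Similarly, the shaded side of a mouse ear seems an ideal control for the side given ultraviolet light. Yet its deeper layer loses pigment, for reasons nobody has established, and this makes the lit side's gain look larger.

A reference can be intimately matched to a measurement and still fail to hold steady. Please bear that in mind with bookings like this one.

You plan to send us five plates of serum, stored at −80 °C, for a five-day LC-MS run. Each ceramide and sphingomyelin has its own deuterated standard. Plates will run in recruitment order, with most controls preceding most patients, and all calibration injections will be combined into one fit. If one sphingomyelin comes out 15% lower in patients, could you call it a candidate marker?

Your groups would be placed on a common scale that is assumed to stay fixed. If the scale moves between them, identical samples give different numbers. Where the examples relied on an enzyme's maximum or a patch of shaded skin, you rely on the lipid's response relative to its standard. A decline during the week would make early controls read high and late patients low, and you could spend months pursuing a false marker.

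We could not support the claim yet. Sphingolipid calibration slopes can wander even with exact deuterated partners. The cause is unknown, and combining curves leaves the time trend in your data. Let us randomise patients and controls, with a full calibration series and about six pooled quality controls per plate. We will fit each series separately, require r² above 0.99 and at least six standards within 25% of nominal, and use the passing curve nearest each sample. Before testing for a marker, check that the corrected quality controls are flat across injection time.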